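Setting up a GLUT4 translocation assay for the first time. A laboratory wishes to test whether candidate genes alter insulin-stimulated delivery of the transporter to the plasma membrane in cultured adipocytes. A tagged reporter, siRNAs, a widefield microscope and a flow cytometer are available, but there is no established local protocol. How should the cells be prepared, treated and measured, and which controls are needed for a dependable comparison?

Measure surface reporter relative to total reporter in unpermeabilised adipocytes. This assumes an extracellular epitope plus a fluorescent tag, as in HA-GLUT4-GFP, ideally expressed stably. Start with widefield imaging, since adipocytes are fragile and buoyant. Flow cytometry suits larger gene lists once gentle detachment works.

Differentiate low-passage 3T3-L1 cells two days after confluence with insulin, dexamethasone and IBMX. Around day six, reverse transfect or electroporate siRNA, starting at 50 nM for transfection, and replate on coated glass. After 72 hours, serum-starve for two hours and give 0, 1 or 100 nM insulin for 20 minutes. The submaximal dose reveals changes in sensitivity.

Chill, fix in 4% methanol-free paraformaldehyde for ten minutes, and stain with anti-HA and a far-red secondary without detergent. Measure background-subtracted HA/GFP in at least 50 lipid-filled cells per condition, across three independent differentiations.

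Include non-targeting siRNA, two separate siRNAs per gene with knockdown confirmed, reporter-negative cells for background, and 100 nM wortmannin added 30 minutes before insulin to block the response. Check lipid droplets and phospho-Akt to distinguish trafficking defects from impaired differentiation or signalling.

Aim for at least a threefold insulin response before testing genes. Report basal and stimulated values separately, because a raised baseline can masquerade as a weak response when expressed as fold change.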